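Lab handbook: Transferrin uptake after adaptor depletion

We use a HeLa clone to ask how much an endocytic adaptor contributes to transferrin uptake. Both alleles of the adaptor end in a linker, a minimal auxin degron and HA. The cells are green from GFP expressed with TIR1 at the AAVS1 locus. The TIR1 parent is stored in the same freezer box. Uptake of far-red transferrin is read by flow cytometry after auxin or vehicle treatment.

A fluorescent protein fused to a degron-tagged target can weaken the target so much that vehicle cells already resemble depleted ones. In this clone, GFP is made from another locus and is not attached to the adaptor. That concern does not apply, so use the clone as it is and make the standard comparison of auxin with vehicle.

1. Thaw the genotyped clone and its parent, and grow them to similar density. Crowding and culture history can affect uptake.

2. Run an auxin time course and immunoblot for HA. Choose the earliest time that gives thorough depletion, which limits secondary effects. The green signal does not report adaptor levels.

3. Treat both lines with auxin or an equal volume of vehicle. The parental wells are routine controls that reveal effects of auxin itself and any harm from even a small tag.

4. Starve the cells of serum, give every sample the same transferrin pulse, chill them, and strip surface label. Keep auxin or vehicle present through the pulse so that the adaptor cannot recover.

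5. Record median far-red fluorescence in live single cells, and subtract the background of a sample kept on ice and stripped in the same way. This isolates internalized transferrin.

6. Repeat on at least three independent cultures, because wells from one culture do not capture biological variation.

7. Check the controls. With P for the untreated parent and V for the clone in vehicle, 1 − V/P should be near zero, and auxin should not shift the parent. If V is well below P, resolve that before interpreting a lack of response.

8. Calculate 1 − I/V for each replicate, where I is the clone's uptake with auxin. Report the mean and its confidence interval as the fraction of uptake lost on depleting the adaptor.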